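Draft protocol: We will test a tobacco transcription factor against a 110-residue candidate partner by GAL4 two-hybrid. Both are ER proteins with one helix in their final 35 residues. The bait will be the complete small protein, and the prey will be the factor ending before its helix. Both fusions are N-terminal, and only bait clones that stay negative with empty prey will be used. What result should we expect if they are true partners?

Comments: A self-activating bait would be most reviewers' concern, but your clone selection excludes it. Mine is that one participant is incomplete. Interactions often draw on structures beside the presumed binding site, and weaken when those go. A mutant of the cancer protein EWS/FLI can look inactive on a bare DNA repeat yet activate the surrounding natural promoter, possibly with help from adjacent factors. Your prey has lost its anchor region, so true partners could give no growth and be dismissed.

An intact bait doesn't protect you. Two anchored ER proteins can give a selective GAL4 signal that disappears when only the prey is trimmed, though how often is unknown.

1. Make both proteins full-length, with N-terminal fusions, as bait and prey. Treat these as the primary test.
2. Compare anchor deletions of each, singly and together, and verify their expression.
3. Add an unrelated tail-anchored ER control, and score histidine and adenine selection.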